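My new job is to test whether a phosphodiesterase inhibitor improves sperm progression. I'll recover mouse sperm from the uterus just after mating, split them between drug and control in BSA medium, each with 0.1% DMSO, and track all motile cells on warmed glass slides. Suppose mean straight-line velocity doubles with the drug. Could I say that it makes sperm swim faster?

The solvent is the obvious worry, but both halves get the same amount. What bothers me is averaging over everything that moves, beside a surface that I'm only assuming is slippery. Wherever tethered cells count as motile, the average reflects how many are loose as well as how fast they go.

Here, a drug that cut permanent attachment from 60% to 20% would double the mean without speeding up any free cell. I could be crediting propulsion for a change in grip.

That is a live possibility, because albumin, though adequate for epididymal sperm, leaves most fresh ejaculated mouse sperm stuck to glass by their heads. Before claiming anything, I need a nonadhesive chamber. I'll try a dried film of 0.5–1% agarose on both faces, rehydrated, against bare glass, using one fresh uterine sample. I want roughly 10% attachment or less and undiminished beating. Then I'll compare free tracks, recording attachment separately for drug and control.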